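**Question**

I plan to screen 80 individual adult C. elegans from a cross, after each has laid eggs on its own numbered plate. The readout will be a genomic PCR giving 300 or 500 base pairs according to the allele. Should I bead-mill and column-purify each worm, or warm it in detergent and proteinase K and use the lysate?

**Best answer**

You needn't worry about sacrificing the animals, since their progeny will preserve each line. The warm incubation does invite a question, because samples can change while active enzymes remain with their substrates. The enzyme ACE2, for instance, loses its purification tag during culture, probably by digesting it. In worms, this lysis degrades RNA without reducing yield, probably through nucleases, which is why intact RNA calls for milling with no predigestion.

For that to hurt you, though, RNA would have to be your template. Yours is genomic DNA, which comes through this treatment perfectly fit for genotyping. Use the digestion. Put each worm in about 5 µL of standard lysis buffer with proteinase K, incubate at 60 °C for an hour, inactivate the protease at 95 °C for 15 minutes and add 1 µL to your PCR.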